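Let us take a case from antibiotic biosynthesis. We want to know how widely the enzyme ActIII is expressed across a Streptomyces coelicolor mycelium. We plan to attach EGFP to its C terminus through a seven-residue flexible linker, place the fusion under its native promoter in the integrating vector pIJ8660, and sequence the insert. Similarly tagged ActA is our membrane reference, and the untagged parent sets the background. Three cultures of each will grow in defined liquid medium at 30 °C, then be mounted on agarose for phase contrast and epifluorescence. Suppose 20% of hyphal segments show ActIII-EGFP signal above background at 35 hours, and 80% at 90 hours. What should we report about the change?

ActIII is a ketoreductase that assembles into a tetramer, so we might wonder whether attaching EGFP to each subunit disturbs its packing or activity. That would matter if we were measuring catalysis or interpreting the fine distribution of the protein within a cell. Here we are only asking which segments contain detectable fusion. The vector integrates at a separate attachment site, leaving the native actIII gene to support the pathway, and a less active fusion would still report expression from its promoter. The same tag is also present at both ages, so it gives us little reason to expect a spurious fourfold rise.

Older mycelium can become more autofluorescent, but the untagged parent, imaged at each age with matching settings, already accounts for that in our threshold. We can therefore take the counts at face value.

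We should report that the share of hyphal segments with detectable ActIII-EGFP rose from 20% at 35 hours to 80% at 90 hours, an increase of 60 percentage points, or fourfold. We give the values for each of the three cultures, treating the culture as the replicate, along with the number of segments scored and the threshold used. The fourfold figure describes how many segments are positive, while the amount of enzyme per segment is a separate measurement. ActIII expression, as reported by the fusion, goes from a minority of the mycelium to most of it, consistent with the onset of actinorhodin production as the culture ages.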